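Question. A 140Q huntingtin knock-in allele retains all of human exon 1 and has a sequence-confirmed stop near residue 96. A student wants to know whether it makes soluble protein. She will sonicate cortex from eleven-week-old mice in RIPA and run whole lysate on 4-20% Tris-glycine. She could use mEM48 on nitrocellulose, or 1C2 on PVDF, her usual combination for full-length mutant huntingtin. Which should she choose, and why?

Model answer. One might fear that the protein will all have aggregated, but these mice are young enough to retain a soluble pool. What matters more is that her familiar method earned its reputation on a much longer molecule. Shortening a protein can change how it sticks to a surface and how it presents itself to a probe, even when the recognised sequence survives. With little protein to begin with, either change can erase the signal.

Her fragment keeps all 140 glutamines, yet 1C2 can miss it at knock-in levels. A conformation that masks the epitope is one unproven explanation. PVDF can also lose exon 1 huntingtin while retaining longer forms. A full-length control could therefore look excellent beside an empty sample lane, and she would wrongly call the allele a null.

She should choose mEM48 on nitrocellulose, which reveals both soluble and aggregated protein, beginning at 1:50 and transferring the stacking region as well. The soluble band should lie near 50 kDa, almost twice its calculated mass, whereas Tris-acetate can put it near 100 kDa. An exon 1 transgenic lysate with a similar repeat will locate it, and will be much stronger. Because findings differ among laboratories, she should titrate her own antibody stock against that control and wild type, accepting only a band that wild type lacks.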